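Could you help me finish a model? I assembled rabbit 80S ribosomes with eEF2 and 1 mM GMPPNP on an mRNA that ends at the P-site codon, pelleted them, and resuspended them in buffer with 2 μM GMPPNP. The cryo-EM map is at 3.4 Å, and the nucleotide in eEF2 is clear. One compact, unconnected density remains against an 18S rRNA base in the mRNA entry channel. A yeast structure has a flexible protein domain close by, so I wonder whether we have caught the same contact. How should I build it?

Test GMPPNP in that density before you build any protein. Your short mRNA leaves the entry channel vacant, exposing stacking surfaces and basic residues, and that channel was bathed in 1 mM nucleotide. Some may remain despite pelleting and a nominal 500-fold dilution. Going by the final buffer and the yeast model would steer you toward a functional story for a likely artifact.

1. List every reagent at its highest concentration. Estimate what reached the grid as C = C_buffer + f × C_assembly, where f is the fraction of the final volume carried over. If f were 0.03, you would have 32 μM. Do not dismiss binding by putting a guessed Kd into C/(C + Kd), which requires equilibrium and a known affinity.

2. Mark all the sites your construct leaves empty, and confirm that the density lies in one.

3. Compare its size with a nucleotide elsewhere in the map. GMPPNP is about 0.5 kDa, whereas a 70-residue domain is about 8 kDa and should show secondary structure. If the density proves domain-sized or joins a chain, test protein or RNA first.

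4. Otherwise, fit GMPPNP, even though eEF2 already holds one. Look for a flat, stacked base and phosphates near basic residues or magnesium. Then try your other additives and ions, refining against one half-map and checking against the other.

5. Before considering the yeast domain, check that rabbit conserves the domain itself. Similar cores can carry very different extensions.

6. Compare related maps at matched resolution. The density should need both the reagent and a vacant channel. Omitting or replacing GMPPNP is the direct test, and is worthwhile because evidence for such retention is thin and its frequency unknown.

7. If the fit holds, write that the density is consistent with GMPPNP and probably results from reconstitution at 1 mM. Draw no mechanism from it. If it stays ambiguous, leave it unmodeled.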